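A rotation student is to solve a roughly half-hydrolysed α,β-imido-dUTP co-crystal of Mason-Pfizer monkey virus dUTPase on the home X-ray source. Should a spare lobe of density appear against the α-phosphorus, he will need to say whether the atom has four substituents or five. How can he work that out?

Take the product coordinates from identically grown co-crystals, aged past 4 days until leaving-group density has disappeared. The reasoning starts from averaging: intact sites contribute a fraction q, measured by the leaving group, and cleaved sites contribute 1 − q. At half conversion, an oxygen unique to product thus appears at half weight and can resemble a fifth substituent. Aged-crystal dUMP has an oxygen in that lobe, whereas soaked dUMP lacks one and would wrongly seem to exclude a mixture. Fit the two four-coordinate ligands first, using the aged pose.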